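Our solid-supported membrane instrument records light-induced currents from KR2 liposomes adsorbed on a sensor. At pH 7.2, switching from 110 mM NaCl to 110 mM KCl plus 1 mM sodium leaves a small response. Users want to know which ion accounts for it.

1. Equilibrate the same sensor in 1 mM sodium plus non-transported N-methyl-D-glucamine, matching pH and ionic strength. KCl is no blank, because KR2 weakly pumps potassium.
2. Subtract this response from the KCl response. Sodium is equal, so any excess points to potassium.
3. Titrate potassium at fixed sodium and look for growth. Labs disagree, so check your own preparation.
4. Test any proton claim electrically across pH. A missing O band in companion spectra is insufficient, because that band can change without transport changing.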